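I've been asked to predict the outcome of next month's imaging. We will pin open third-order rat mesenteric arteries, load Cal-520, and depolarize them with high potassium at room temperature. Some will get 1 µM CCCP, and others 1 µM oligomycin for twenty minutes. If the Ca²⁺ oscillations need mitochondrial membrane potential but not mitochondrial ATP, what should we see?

I'm tempted to answer that only CCCP will inhibit, but that predicts a drug's effect from its advertised target alone. Anything else it disturbs will show up in the same trace. In mouse heart cells, ranolazine blocks a current that lengthens the action potential, yet the action potential gets longer still, probably because other currents are affected too.

What is coupled to the synthase? Stalling it leaves the respiratory chain loaded with electrons, favouring reactive oxygen species (ROS), which can damp IP₃ receptor-dependent oscillations. So both drugs may inhibit even with ample ATP, and we would wrongly discard our hypothesis.

My prediction is that oligomycin may imitate CCCP through ROS, though findings differ between labs and I must check our vessels. I'll run vehicle and each drug with and without the mitochondrial antioxidant MitoTEMPO at 10 µM, measuring total ROS as well as superoxide. If this account holds, MitoTEMPO should prevent the ROS rise and ease oligomycin's inhibition while leaving CCCP's intact.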